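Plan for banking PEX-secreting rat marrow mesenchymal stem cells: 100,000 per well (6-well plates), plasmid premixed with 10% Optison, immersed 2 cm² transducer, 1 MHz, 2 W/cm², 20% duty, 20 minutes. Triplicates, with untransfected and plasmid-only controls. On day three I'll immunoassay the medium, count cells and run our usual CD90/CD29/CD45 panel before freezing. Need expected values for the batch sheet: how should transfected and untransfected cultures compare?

Transfected cultures should secrete clearly more PEX, with similar or modestly lower cell counts and an unchanged marker profile. As rough expectations, both groups should be at least 90% positive for CD90 and CD29 and under 5% positive for CD45. Plasmid-only wells should resemble untransfected wells. Absolute PEX values must come from the first batches.

Ultrasound drives the Optison bubbles to open membranes briefly, admitting plasmid that otherwise enters poorly. Twenty minutes sounds harsh, but the 20% duty cycle limits heating, and surviving cells reseal quickly and have three days to recover. Neither brief permeabilisation nor PEX expression should alter these markers, and day three falls near peak transient expression.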